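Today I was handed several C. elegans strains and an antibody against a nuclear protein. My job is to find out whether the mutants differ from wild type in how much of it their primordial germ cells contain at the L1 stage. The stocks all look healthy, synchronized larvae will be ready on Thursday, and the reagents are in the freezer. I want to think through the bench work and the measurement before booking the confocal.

I need antibody to reach the germ cells equally well in every strain. My instinct is to time the digestion on wild type and copy that, but healthy-looking strains can be ready at 7 minutes or need 15–30. A borrowed time could give me a false negative or a tube of debris. I will pilot each strain and watch every tube on every run.

I will begin with equal pellets of roughly 5 µL, never above 40 µL, as size seems to affect speed. After a water wash, each gets exactly 2 minutes in 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose). Then come 800 µL egg buffer, a 1-minute spin at 16,000 × g, and five rinses in egg buffer.

Next I add 100 µL pronase E, at 15 mg/mL in egg buffer, and work at room temperature, making a few passes a minute through a 25-gauge needle.

Here I must pay closest attention. Every few minutes, 1–2 µL from each tube goes under the dissecting scope. My cue is an increase in fragments and single cells, which look like dust at 100×. I want only partial breakup. Whichever tube gets there receives 900 µL L-15 with fetal bovine serum at once, while the others carry on. I write down its time, spin for 3 minutes at 1,300 × g, wash twice in that medium, and fix.

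Should a strain still be whole at 30 minutes, I will count blank staining as a failed preparation. I should ask about independently built backups.

After staining, I will verify somatic signal, divide each germ nucleus's mean fluorescence by its nearest somatic neighbor's in one slice, and average within worms. That assumes the soma is unaffected by genotype. These timings are only one lab's observations, so I will also check whether one strain's ratios follow its recorded times across replicates.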